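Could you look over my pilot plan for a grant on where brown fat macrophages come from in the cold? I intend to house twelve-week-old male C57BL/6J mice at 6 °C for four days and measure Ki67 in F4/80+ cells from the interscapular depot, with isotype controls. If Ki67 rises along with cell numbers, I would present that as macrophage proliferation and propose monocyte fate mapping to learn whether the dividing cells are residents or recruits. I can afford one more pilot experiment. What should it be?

Spend it on identifying the cycling cells, because your whole aim depends on what they are. Under your conditions, lipid-handling and interferon-responsive macrophages appear and resident macrophages decline. Immune proliferation transcripts, however, sit mostly in monocyte-derived and type 1 dendritic cells. The monocyte-derived subset also expands and expresses Adgre1, the gene encoding F4/80. It is the likely source of most of the rise you anticipate, though whether it has enough surface F4/80 to enter your gate isn't established. Cycling macrophages or their precursors could instead be responsible, if sequencing misses them or groups them with dendritic cells.

Neither of your safeguards decides this. Isotype controls cannot expose real staining of an unintended cell, and monocytes give rise to both cell types, so a fate label could have you tracing dendritic cells under a macrophage heading.

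1. Run single-cell RNA sequencing on immune cells from cold and control fat. Mark out monocyte-derived dendritic cells (Cd209a), type 1 dendritic cells (high Irf8, Naaa), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Display Adgre1 alongside Birc5 and Mki67, and credit the cycling to the clusters expressing the proliferation genes.

2. Extend the flow experiment you already plan. Try CD64+ MerTK+ CD209a− as an initial macrophage definition, refining it as needed. In the same samples, compare its Ki67+ fraction with that of the entire F4/80+ gate. A much lower value in the subset tells you that other cells raise the pooled number.

3. For any pilot figure that relies on F4/80 alone, describe both abundance and cycling as those of "F4/80+ myeloid cells". Do not present that cycling as the reason macrophages expand.

Draft the proposal expecting dendritic cells to supply most immune proliferation. Make identity the first aim, and put the fate mapping second, applied to the populations you have identified.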